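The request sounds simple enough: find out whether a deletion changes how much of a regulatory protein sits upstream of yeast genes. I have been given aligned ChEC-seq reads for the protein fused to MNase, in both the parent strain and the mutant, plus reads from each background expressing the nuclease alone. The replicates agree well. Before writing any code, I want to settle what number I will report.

Can I trust the nuclease-only strain as a fixed baseline? The deletion may change its expression and digestion, and division would disguise that as altered binding, even at equal depth.

If immunoblots or scaled control profiles differ, I need an internal reference. Provided gene ends remain open and unbound, I'll take E = log2(U/T), with U summed over 500 bp preceding the transcription start and T over 500 bp centered on the transcription end, both from one library. I'll report mutant E minus parental E across gene sets. The nuclease alone stays a separately scored negative control. Should it move equally, I can't credit binding.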